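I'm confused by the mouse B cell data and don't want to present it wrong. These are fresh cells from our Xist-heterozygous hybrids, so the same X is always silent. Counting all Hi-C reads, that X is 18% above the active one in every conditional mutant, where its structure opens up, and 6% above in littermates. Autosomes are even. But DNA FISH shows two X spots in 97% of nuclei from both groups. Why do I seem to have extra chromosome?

You almost certainly don't have an extra chromosome. An 18% excess would require an additional X in roughly 18% of cells, which your FISH rules out. The likely cause is counting all reads. Pairs within a chromosome (cis) can overcount the silent X, possibly because folding affects contact recovery. This can grow when its structure changes, so dividing by littermates won't reliably cancel it.

1. Recount using only deduplicated interchromosomal (trans) pairs with MAPQ at least 30 at both ends, excluding pairs joining the two Xs. Assign each end by its own SNPs.
2. Divide the silent/active X ratio by the same strain ratio for pooled autosomes. Expect about 1, within the autosomal spread, with the excess confined to cis.
3. If the 6% baseline persists, consider mapping bias, since the silent X always comes from the same strain. Check X variants and use an N-masked reference.

Trans counts may not be bias-free in B cells, so also measure the allele ratio in ordinary genomic DNA from both groups by ddPCR or sequencing. You should get 1:1.

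If the excess disappears in trans, present it as a contact recovery artifact, showing both ratios alongside the FISH. Compare folding using balanced maps with matched contact counts.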